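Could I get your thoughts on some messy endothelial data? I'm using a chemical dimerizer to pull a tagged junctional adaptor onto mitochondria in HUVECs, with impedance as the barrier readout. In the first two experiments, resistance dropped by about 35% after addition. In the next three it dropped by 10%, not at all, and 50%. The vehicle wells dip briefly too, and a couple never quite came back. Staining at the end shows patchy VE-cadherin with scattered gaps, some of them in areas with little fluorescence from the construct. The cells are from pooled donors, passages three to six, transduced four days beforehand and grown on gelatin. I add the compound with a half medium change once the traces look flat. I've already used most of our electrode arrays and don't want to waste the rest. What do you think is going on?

I suspect fragile monolayers disturbed by the medium change, given the vehicle dips and incomplete recovery.

1. Feeding causes temperature, pH and shear shocks. Add compound in a twentieth of the volume, using equilibrated conditioned medium and matched solvent.
2. Flat traces can hide poor monolayers. Use passage three or four on fibronectin, two or three days after confluence, with a minimum baseline resistance.
3. Transduction may vary or be toxic. Use one virus batch at the lowest effective dose, and confirm mitochondrial recruitment.

First, replot your existing responses against baseline resistance and passage. Then stain VE-cadherin on coverslips, comparing untouched, half-changed and gently dosed cells, with and without transduction. Gaps in untouched cells implicate culture or virus. Return to arrays once vehicle leaves junctions intact, including untransduced wells given dimerizer.

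If gaps in dim areas then appear only with dimerizer, check whether they cluster near bright cells, since sequestration might also destabilize neighbors' junctions.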